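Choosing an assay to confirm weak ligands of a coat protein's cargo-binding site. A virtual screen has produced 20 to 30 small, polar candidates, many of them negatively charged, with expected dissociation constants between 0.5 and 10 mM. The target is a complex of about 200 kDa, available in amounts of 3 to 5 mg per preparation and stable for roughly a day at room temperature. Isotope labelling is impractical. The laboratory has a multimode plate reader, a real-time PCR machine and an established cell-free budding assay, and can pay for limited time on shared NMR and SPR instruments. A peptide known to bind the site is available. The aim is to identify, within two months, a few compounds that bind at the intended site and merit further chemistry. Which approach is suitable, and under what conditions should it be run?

Use ligand-observed NMR, specifically saturation transfer difference (STD), with peptide competition to establish the site. It suits millimolar binding, needs no labelling and benefits from a large target.

1. Prepare 50 to 100 mM stocks, neutralized so that the acids cannot shift the pH. Use 25 to 50 mM phosphate or deuterated Tris near pH 7.2, with 100 to 150 mM NaCl and 10% D2O. Exchange the protein into this buffer too. If the target is the Sec24 B site, avoid acetate throughout, since it binds the arginines that recognize carboxylates and could outcompete weak acids. Record each compound alone to check identity and solubility.

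2. Screen pools of three or four compounds with distinct signals, at 1 to 2 mM each with 5 µM protein. A 3 mm tube takes about 0.2 mg, so one preparation should cover the screen. Keep samples cold until needed.

3. Acquire at about 15°C, preferably on a cryoprobe, with 2 seconds of saturation near minus 0.5 ppm. Allow 30 to 60 minutes per sample and include protein-free controls. Add WaterLOGSY, which helps with polar compounds that have few protons.

4. Retest hits singly, then add peptide at 10 to 20 times its Kd and in excess over protein. A clear loss of signal supports binding at the site. An inactive peptide variant or a pocket mutant helps exclude nonspecific electrostatic binding.

5. Confirm and rank survivors by fluorescence polarization, using about 20 nM labelled peptide, protein near the peptide's Kd and compounds up to 20 mM. Include NaCl as a control for ionic strength.

Order the peptides now, and allow two weeks for setup, three for NMR and three for confirmation.

If the peptide's Kd is a few micromolar or better, polarization could be the cheaper first screen, reserving NMR for hits. SPR is a fallback if protein runs short, but bulk refractive index effects will rival the small signals. Thermal shifts will probably be too small to trust. Save the budding assay for the best compounds or stronger analogues, since millimolar additions can inhibit it nonspecifically. Standard budding buffers contain over 100 mM acetate, so for the B site use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, with the final membrane wash and coat stocks also in chloride. How much acetate masks inhibition is uncertain, so compare one hit in both salts at equal ionic strength.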